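Receptor researchers tend to assume that unchanged phosphorylation per total receptor means unchanged activation. But muscle cells missing a matrix protein can have fewer receptors at the surface, with more phosphorylation for each. Counting internal receptors, which the ligand cannot reach, hides the increase.

Similarly, immunologists compare T cell lines by the peptide dose giving half the maximal response. A very sensitive minority hardly alters that figure, and shows up only at the lowest doses. In both cases, one number blends the interesting part with a less responsive remainder. Consider a request to our facility.

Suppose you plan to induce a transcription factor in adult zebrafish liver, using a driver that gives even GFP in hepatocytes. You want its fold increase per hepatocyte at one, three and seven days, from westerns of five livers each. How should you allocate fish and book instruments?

Hepatocytes that accumulate nothing would enter your blot just as internal receptors and ordinary T cells enter those measurements. You would underestimate the responders, and might mistake more cells responding for more protein in each.

In fly fat body, a uniformly reporting driver can yield another protein in only a minority of cells. For liver this is just a suspicion, but you cannot check it once everything is lysed. Reserve induced and uninduced fish for fixation at every time point, and book confocal time. Stain for the factor, nuclei and a hepatocyte marker, then count the responding fraction per fish. Quote blot ratios per hepatocyte only where the hepatocytes shift together and other liver cells contribute little of the factor's baseline signal.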